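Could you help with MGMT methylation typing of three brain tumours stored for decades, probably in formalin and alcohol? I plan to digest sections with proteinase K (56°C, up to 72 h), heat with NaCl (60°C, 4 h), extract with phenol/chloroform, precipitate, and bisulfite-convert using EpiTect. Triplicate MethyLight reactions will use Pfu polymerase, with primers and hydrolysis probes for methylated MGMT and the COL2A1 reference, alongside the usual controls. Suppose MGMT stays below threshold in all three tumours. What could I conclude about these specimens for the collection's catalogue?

An MGMT molecule in these tumours has probably spent decades being crosslinked and slowly fragmented, although its methyl groups are chemically stable. Hours of warm digestion and salt treatment free it from protein and reverse some crosslinks. It keeps its methylation through extraction and precipitation, but bisulfite breaks it further and turns its unmethylated cytosines into uracil. Too few intact copies might survive, which is a substantial risk in such old material and would normally be revealed by COL2A1.

A surviving molecule then meets Pfu. Even a fully methylated promoter is now rich in uracil, because its non-CpG cytosines have been converted. Ordinary Pfu recognises template uracil and stalls, so the strand goes essentially uncopied. Should any copying occur, the probe binds but is not cleaved to release its reporter, because Pfu lacks the necessary 5′ to 3′ nuclease activity. A uracil-tolerant Pfu would solve only the first problem. Unlike an occasional bad reagent or run, this incompatibility would affect every well and every repeat. COL2A1 and the converted methylated positive control should therefore also stay below threshold.

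Nothing could be concluded about either MGMT methylation or DNA preservation. The catalogue should read "MGMT status undetermined; assay invalid", rather than "unmethylated". Before more tissue is used, Pfu should be replaced with a hot-start Taq suited to hydrolysis probes and checked on converted control DNA, using short amplicons. "Methylation not detected" becomes justified only when controls work and each tumour's COL2A1 signal shows enough amplifiable DNA.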